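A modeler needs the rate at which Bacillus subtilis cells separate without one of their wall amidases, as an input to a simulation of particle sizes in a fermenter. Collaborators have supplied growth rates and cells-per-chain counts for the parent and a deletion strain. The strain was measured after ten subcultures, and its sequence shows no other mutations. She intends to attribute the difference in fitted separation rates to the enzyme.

With N cells in C chains, there are N − C junctions. If each splits at rate k, chains accumulate at k(N − C). In balanced growth at specific rate μ, this equals μC. Hence k = μ/(L − 1), where L is mean cells per chain.

Both inputs belong to the culture on the day it was measured. Over about five passages, an amidase mutant can grow faster and lose its longest chains without a detectable suppressor. Raising μ and lowering L both increase k, so subtracting the passaged mutant's rate from the parent's would understate the enzyme's contribution.

She therefore needs several independent mutants, frozen and examined at isolation, and rebuilt if necessary. These and the parent should undergo at least ten subcultures, followed by side-by-side measurement of early and late stocks, with gentle microscopy that includes clumps.

If k rises, she should report both values with passage numbers and use the earliest for the enzyme's contribution, treating it as approximate if growth is unbalanced. If k holds, the supplied data serve. The evidence for adaptation comes from one other species and offers no numerical correction.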